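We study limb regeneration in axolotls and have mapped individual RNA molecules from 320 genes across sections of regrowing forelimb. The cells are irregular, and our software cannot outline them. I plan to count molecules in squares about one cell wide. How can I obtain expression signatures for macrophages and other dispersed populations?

Apply independent component analysis to normalized counts, but test wider squares first. Cell-sized squares can be so sparse that components describe lone genes, whereas mixed squares can still be unmixed into cell-type signatures.

Try 10, 20, 30, 40, 60 and 90 µm. In every component, count genes with loadings at least three standard deviations from the mean. Pick a width safely above where one-gene components surge, and confirm that macrophages show several markers. About 40 µm suits mouse brain, but your larger cells may need more, so follow your own curve.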